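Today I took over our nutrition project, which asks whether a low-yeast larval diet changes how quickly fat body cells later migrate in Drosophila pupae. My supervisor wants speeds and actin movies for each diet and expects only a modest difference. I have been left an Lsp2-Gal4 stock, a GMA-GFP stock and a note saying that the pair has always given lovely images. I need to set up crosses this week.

First I will replace GMA-GFP with LifeAct-GFP, which leaves speed without significant change under this driver. The note only tells me that GMA-GFP labels well. It also alters migration, with none of the conspicuous bundling seen when Utrophin-GFP slows cells, and that could distort a modest dietary effect.

I cannot assume LifeAct is harmless on poor food. On each diet I will therefore track mCherry-marked nuclei with and without it, matching region and frame interval. From per-pupa speeds I will calculate reporter over control, minus one, with a confidence interval.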